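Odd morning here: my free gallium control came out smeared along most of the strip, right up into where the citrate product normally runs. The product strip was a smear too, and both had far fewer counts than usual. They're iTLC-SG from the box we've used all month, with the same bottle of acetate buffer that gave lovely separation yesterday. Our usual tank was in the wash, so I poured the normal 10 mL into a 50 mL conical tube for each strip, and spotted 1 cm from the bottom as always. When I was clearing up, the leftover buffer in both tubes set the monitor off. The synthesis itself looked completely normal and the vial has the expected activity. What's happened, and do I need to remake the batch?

Your spots were almost certainly under the buffer, and you probably don't need to remake the batch. Ten millilitres makes a shallow layer in the tank but stands roughly 2.5 to 3 cm deep in a 50 mL conical, enough to cover a 1 cm origin. Much of each sample washed off, giving low counts and radioactive buffer, which then wicked up the strip as a smear. Those strips tell you nothing about purity, so hold the batch until you've repeated the QC.

Use the usual tank if it's rinsed and dry, or a covered beaker with 3 to 5 mm of buffer from the same bottle. If you have to use conicals, take clean ones and set the volume with a spare strip, starting at about 1 mL, because strips can wedge partway down the cone. The liquid should reach the bottom edge but stay at least 5 mm below the origin. Spot as usual and keep the face of the strip off the wall.

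Run the free gallium control alongside the product. If the control stays at the origin and the product runs high and meets your specification, the batch passes this test. If the control behaves but the product still smears or leaves too much at the origin, confirm it with a second strip before remaking. If the control still smears, try fresh control solution and dry strips in the proper tank before judging the product.

If this is Ga-68, repeat it now and check that you'll still have enough activity within the expiry time, since you lose about 10% every ten minutes. Treat both tubes and their buffer as radioactive waste, and monitor your gloves, forceps and anywhere you poured it.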